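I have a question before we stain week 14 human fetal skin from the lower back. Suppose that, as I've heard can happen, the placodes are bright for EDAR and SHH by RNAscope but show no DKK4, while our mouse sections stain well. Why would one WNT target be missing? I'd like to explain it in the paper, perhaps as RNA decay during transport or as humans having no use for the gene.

The reason is unresolved, although the pattern itself is clear. Uncultured human placodes at this stage and site express other WNT targets while giving essentially no DKK4 signal, and single-nucleus sequencing agrees.

Neither explanation belongs in your paper as a finding. Loss during storage hasn't been established, so prompt fixation is simply a precaution. Nor does a blank show that the gene is unused: endpoint RT-PCR detects it in uncultured skin, and trace or brief expression remains possible.

What you can demonstrate is that your probe works. Keep some of the specimen alive on filters for about 20 hours at 37°C, using DMEM, 5% fetal bovine serum, WNT3A at 250 ng/mL and RSPO2 at 500 ng/mL. Week 12 scalp responds strongly to this treatment. Present stimulated and vehicle explants beside uncultured skin and E17 mouse back skin, with species-matched probes and a negative control.

If the stimulated tissue stains and uncultured EDAR-positive placodes remain empty, write that DKK4 is below in situ detection in week 14 back skin, and submit without assigning a mechanism.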